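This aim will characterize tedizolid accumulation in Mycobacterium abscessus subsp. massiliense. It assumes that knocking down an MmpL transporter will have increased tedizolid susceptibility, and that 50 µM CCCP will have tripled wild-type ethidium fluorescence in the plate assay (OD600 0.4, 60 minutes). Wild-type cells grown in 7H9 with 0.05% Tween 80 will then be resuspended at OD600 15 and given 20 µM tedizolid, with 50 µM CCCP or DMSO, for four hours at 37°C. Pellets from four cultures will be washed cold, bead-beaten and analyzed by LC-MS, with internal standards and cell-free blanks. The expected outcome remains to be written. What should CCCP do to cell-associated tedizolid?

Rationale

The case for an increase is that MmpL transporters use the proton motive force, which CCCP dissipates. Greater susceptibility after knockdown could instead reflect a leakier envelope, and ethidium may leave by other pumps, but tedizolid efflux remains a reasonable working hypothesis. The forecast turns on whether the conditions that raised ethidium fluorescence carry over to the pellet assay.

The nominal CCCP concentration is unchanged, but OD600 15 contains almost forty times the biomass of OD600 0.4. CCCP is lipophilic, and mycobacteria have exceptionally lipid-rich envelopes. In the dilute plate assay, the medium acts as a large reservoir. In the dense suspension, lipid on the order of a milligram per millilitre could absorb much of the compound, lowering its free concentration and the amount in each inner membrane. Four hours also allows time for any inactivation or recovery. Thus 50 µM may uncouple these cells only weakly.

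Density could narrow the comparison from the other side as well. Such a suspension may consume oxygen faster than it is replaced, leaving the DMSO cells with less active efflux to inhibit. This depends on aeration and is probably secondary, since mycobacteria can maintain a membrane potential under hypoxia.

Tedizolid itself is unlikely to be exhausted from the medium, because cells occupy only a few percent of the volume at most. Cold washing should limit its escape, while internal standards and blanks cover analytical losses and cell-free carryover. Drug adsorbed to the envelope will still be counted, which would dilute a cytoplasmic increase without creating a false one.

The expected outcome is therefore little or no rise in cell-associated tedizolid with CCCP, well short of the threefold ethidium response. Confidence is moderate, because the extent of CCCP sequestration is unknown, and a flat result would not exclude efflux. Before the LC-MS run, the ethidium response should be checked in cells treated for four hours at OD600 15, with the CCCP dose raised if that response has been lost.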